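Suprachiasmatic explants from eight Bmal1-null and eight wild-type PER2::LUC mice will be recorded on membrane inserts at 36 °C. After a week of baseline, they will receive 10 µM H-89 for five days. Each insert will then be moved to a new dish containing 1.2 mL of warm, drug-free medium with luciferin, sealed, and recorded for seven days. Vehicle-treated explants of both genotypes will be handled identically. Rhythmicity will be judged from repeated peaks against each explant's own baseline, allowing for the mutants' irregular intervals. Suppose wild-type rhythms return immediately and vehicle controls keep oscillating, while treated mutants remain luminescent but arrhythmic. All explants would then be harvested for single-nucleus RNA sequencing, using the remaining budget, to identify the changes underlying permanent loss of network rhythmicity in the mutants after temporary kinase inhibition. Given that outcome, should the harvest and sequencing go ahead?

The claim at stake is permanence, which requires that the rhythm stay absent once the inhibitor is gone. Several other explanations for a flat trace are already covered. Bmal1-null explants oscillate irregularly, but the scoring allows for that and uses each explant's own baseline. Vehicle-treated mutants keep oscillating, so neither time in culture nor the transfer explains the loss. Continued luminescence argues against wholesale tissue death or exhausted luciferin.

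The evidence that the drug is gone is much weaker. A single transfer carries over a wet membrane and tissue that has spent five days in a cell-permeant compound. If, for illustration, 25 µL came across, the new dish would contain about 0.2 µM H-89, before counting anything released from tissue or plastic. That is far below the treatment dose, but the dish is then sealed, so there is no further exchange for the whole week of supposed recovery.

Does the immediate wild-type recovery show that such a residue is harmless? It does so only for tissue with an intact cellular clock. The mutants lack that clock, and their rhythms depend on signalling between cells, including the cAMP pathway that H-89 inhibits. A concentration that wild-type tissue ignores could plausibly keep this fragile network silent. The vehicle controls cannot address the possibility because they never met the drug.

Continued, reversible inhibition would therefore produce exactly the reported pattern. Sequencing would probably still find differences, but they could reflect ongoing drug exposure and be misread as the basis of a permanent change. Harvesting would also destroy the explants that could settle the matter, with no budget left to try again.

The harvest should wait. The explants should receive several generous washes with time to equilibrate, move to fresh dishes, and be recorded for another week, with vehicle controls handled identically. Residual drug is not proven to be the cause, but the test is cheap. Returning rhythms would overturn the premise, whereas continued arrhythmia beside oscillating controls would justify sequencing a lasting loss.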